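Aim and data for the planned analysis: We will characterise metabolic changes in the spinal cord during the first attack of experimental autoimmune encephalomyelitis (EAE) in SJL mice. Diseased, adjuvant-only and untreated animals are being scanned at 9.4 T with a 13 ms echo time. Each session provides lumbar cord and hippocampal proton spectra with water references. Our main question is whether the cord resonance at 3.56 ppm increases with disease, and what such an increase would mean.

**Primary model.** The sequence-matched basis will contain glycine as well as myo-inositol, and fitting will extend to 4.2 ppm. Glycine appears to dominate this resonance in lumbar grey matter, so leaving it out risks a spurious myo-inositol increase. The overlap is too close for integration to resolve.

**Inclusion.** We will require consistent grey matter placement, water linewidths within about 28 Hz and Cramér-Rao bounds within about 15%. Passing animals will be counted by group and metabolite. Ratios will be compared only if creatine/water is stable.

**Verification.** The assignment has limited support and may not transfer between EAE models. We will therefore remove glycine and inspect residuals at 3.45–3.65 ppm, expecting clear worsening in cord alone. Phantoms and several scans at a 30 ms echo time will test whether a singlet remains when myo-inositol is suppressed.

**Reporting.** Higher glycine will be interpreted as altered amino acid metabolism accompanying inflammation. Myo-inositol will be called increased only if its other resonances agree, and undetermined if most estimates fail. Any statement about gliosis will require histology.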